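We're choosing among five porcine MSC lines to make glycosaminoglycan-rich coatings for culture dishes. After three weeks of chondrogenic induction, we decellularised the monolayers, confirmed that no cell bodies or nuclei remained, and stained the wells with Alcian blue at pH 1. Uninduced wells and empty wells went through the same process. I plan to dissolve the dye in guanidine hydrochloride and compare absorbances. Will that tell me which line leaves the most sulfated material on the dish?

Go ahead and rank the lines by extracted dye. Total Alcian blue misleads when cells are present and hold stain inside them, because a line that deposits little can then read as high as one that deposits plenty. You removed the cells before staining and checked that they were gone, so your signal comes from the coating itself. Extract every well in the same volume for the same time, read near 620 nm within the linear range, and subtract the empty-well blank. Then compare replicate means, using the uninduced wells to see what induction added.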